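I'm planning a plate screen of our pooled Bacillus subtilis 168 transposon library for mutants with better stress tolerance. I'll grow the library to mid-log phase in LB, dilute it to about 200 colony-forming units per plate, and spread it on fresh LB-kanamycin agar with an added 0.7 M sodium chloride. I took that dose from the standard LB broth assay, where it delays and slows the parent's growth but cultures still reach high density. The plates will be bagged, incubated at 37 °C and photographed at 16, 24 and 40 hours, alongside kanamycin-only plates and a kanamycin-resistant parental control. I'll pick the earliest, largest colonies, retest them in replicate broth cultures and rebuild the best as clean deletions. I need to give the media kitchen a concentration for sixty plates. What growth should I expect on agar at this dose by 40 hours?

An added 0.7 M sodium chloride is about 41 grams per litre, so your plates will contain roughly 4.5 to 5 percent salt, depending on the LB recipe. That is a real stress for 168, but comfortably within its growth range. The yeast extract also supplies glycine betaine and related protectants, and these will be present in agar just as they are in your broth assay.

The main reason a broth dose can mislead is that a culture may reach high density from a few survivors, whereas a plate asks each cell to found a colony. Mid-log cells will get an abrupt osmotic shock, so some may lag or die. At this dose in rich medium, though, I expect ordinary physiological adaptation to explain the broth growth, and the same adaptation should work on agar. Drying could push the salt higher, but fresh, bagged plates leave little room for that over 40 hours.

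High salt also tends to weaken kanamycin by reducing its uptake. That would matter if you were selecting new insertions, but your library and parental control are already resistant, so there is no sensitive population waiting to break through. Salt can change how colonies spread, too, making diameter an imperfect measure of tolerance. Your kanamycin-only plates will show any general shift in colony form, and the broth retests and clean deletions should remove mutants that merely look large.

I therefore expect the parent and most of the library to form clearly visible colonies by 40 hours, smaller than those on the control plates and perhaps somewhat fewer. They will probably be tiny at 16 hours and easy to score by about 24. I am fairly confident about growth by 40 hours and less sure of the early timing. This suits a screen for the earliest, largest colonies, because you need a slowed background against which better growers stand out. The first two photographs will probably be the most informative.

Go ahead and order the sixty plates with 0.7 M sodium chloride added to the same LB recipe you used in broth.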